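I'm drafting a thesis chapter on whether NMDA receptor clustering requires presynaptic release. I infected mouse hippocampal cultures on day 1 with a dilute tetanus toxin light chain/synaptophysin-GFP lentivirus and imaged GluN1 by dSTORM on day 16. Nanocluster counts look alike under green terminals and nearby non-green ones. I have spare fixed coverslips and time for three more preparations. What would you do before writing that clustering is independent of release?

Hold that sentence, and spend the three preparations on toxin-free controls. Your non-green terminals may have lost VAMP2 too, since cleavage needs less expression than visible GFP does. Rethresholding cannot find them, and they would mask a real effect.

Split each preparation between your virus and a matched synaptophysin-GFP-only virus, applied the same day at similarly low infection rates. Count nanoclusters only under unmistakably green terminals in both groups, on cells without somatic or dendritic GFP. Analyze by coverslip, blocking on preparation. Check evoked FM loading, including before synaptogenesis, and compare overall activity, because a difference between dishes need not be synapse-specific.

Meanwhile, stain your spares and toxin-free coverslips for bassoon and intact VAMP2, picking terminals blind to VAMP2. Find the VAMP2-negative fractions for your non-green terminals (q), green terminals (s), and toxin-free terminals (b). Roughly (q − b)/(s − b) of your original controls were silenced. Reports of this problem are only qualitative, so rely on your own value. Your null may survive, but for now it is inconclusive.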